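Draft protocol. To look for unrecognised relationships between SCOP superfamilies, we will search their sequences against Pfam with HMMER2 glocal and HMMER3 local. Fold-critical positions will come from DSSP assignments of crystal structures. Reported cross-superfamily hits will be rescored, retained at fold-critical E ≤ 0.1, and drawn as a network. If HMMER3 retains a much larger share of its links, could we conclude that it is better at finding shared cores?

Comments. Errors in predicted secondary structure would be the usual concern, but these positions come from solved structures.

The weaker point is that two lists, each chosen and scored by a different tool, face one pass mark. A tool that reports only promising candidates can have mistakes that also look promising on a related second test. Its higher pass rate then needn't reflect any more discoveries.

Here the lists are the reported hits, and the second test is rescoring. Expect roughly four fifths of HMMER3's wrong-superfamily hits to pass 0.1, against half of HMMER2's. This is probably partly because HMMER3 reports prefiltered, high-scoring fragments, while glocal searching includes many poor full-length alignments. Your supposed result could therefore arise from false links alone, and would not support the conclusion.

Each program needs its own measured cutoff, with HMMER3's roughly 100 to 1,000 times stricter. That range rests on limited evidence, so amend the protocol as follows.

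1. Map reference superfamilies to all their Pfam models, and treat hits to other models as negatives.
2. For each program, find the fold-critical cutoff that passes 1% of its reported negatives, looking first near 1e-6 for HMMER2 and 1e-9 for HMMER3.
3. Check error rates and sensitivity on held-out superfamilies.
4. Redraw the network at those cutoffs, and superpose the structures behind the surviving links before claiming any shared core.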